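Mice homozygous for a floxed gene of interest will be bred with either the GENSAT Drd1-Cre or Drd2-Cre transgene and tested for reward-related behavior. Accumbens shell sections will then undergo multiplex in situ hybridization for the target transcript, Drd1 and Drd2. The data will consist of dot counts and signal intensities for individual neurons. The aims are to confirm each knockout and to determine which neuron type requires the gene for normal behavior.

The primary validation endpoint will be retention in the untargeted population, measured against Cre-negative animals. Comparisons within a section are inadequate because Drd1-Cre can eliminate target mRNA from most shell D2 neurons. How widely this applies is unknown, so both crosses will be tested.

Every staining batch will contain Cre-negative, conditional and germline-null tissue. The null defines the floor, which can be about 20% positive under permissive scoring. Probe boundaries will be checked for overlap with retained exons, and RT-PCR spanning the deletion will test for truncated transcripts. Intensity and dot thresholds will be fixed from control and null sections before blind scoring.

Retention will be calculated from each cell type's positive fractions as (conditional − null) / (control − null). Selectivity requires values near zero in targeted cells and near one in the others.

Should Drd1-Cre deplete both populations, behavioral effects will not be assigned solely to D1 neurons. Normal behavior in the D2 knockout would not exclude a requirement for combined loss. That question would be addressed by adult D1-restricted deletion with identical validation.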